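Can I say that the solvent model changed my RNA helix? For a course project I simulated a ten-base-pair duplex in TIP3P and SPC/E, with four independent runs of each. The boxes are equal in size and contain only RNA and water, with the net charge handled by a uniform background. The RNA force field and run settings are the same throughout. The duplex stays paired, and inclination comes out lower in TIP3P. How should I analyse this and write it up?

Yes, you can, as long as the difference holds up across your runs.

The usual reason for caution is that people select a new water model and get a new set of ion parameters with it. Potassium tuned for SPC/E tends to gather more in the major groove and on the phosphates, so a change blamed on water may come largely from the ions. Your boxes contain only RNA and water, though. You have no ion parameters to exchange and no bound cations to count, so a direct comparison answers your question.

First, look at each time series and remove the opening stretch during which the helix is settling. Use the same helical analysis program and definitions for everything.

Second, calculate inclination for base pairs three through eight. The outer pairs can fray and add noise. For the same reason, don't use the distance between the helix ends as your measure of shape.

Third, reduce each trajectory to a single average, giving four numbers per water. Thousands of saved frames are not thousands of independent measurements.

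Fourth, take the difference between the two group means. To get its standard error, divide each group's sample variance by four, add the results and take the square root. Report a Welch confidence interval and plot all eight run averages. If the interval includes zero, you need more sampling before claiming a shift.

If it excludes zero, you could write, "With the RNA force field fixed and a uniform neutralizing background, TIP3P gave lower inclination than SPC/E," followed by your estimate. That direction is plausible, as water does have an influence of its own.

Do mention that a uniform background is an artificial environment. Your result may not carry over in size to a salt solution, and it cannot tell you which model is closer to real RNA.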